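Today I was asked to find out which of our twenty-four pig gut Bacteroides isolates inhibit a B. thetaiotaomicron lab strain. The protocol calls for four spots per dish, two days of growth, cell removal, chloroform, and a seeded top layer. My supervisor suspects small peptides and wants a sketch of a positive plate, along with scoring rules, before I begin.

I should treat shared dishes as a first pass and call an isolate positive only after it inhibits on a dish by itself. My instinct was to sketch a tight disc for a peptide that hardly diffuses. Yet material stranded on the surface can be carried off as I pour, so my sketch needs a cleared footprint, uneven trails, and islands of clearing well away from it.

I will circle the footprints before removing cells, draw an arrow for the pour, and avoid swirling. My score sheet will have separate columns for footprints, trails, and islands, with no minimum halo size. An island gets no owner merely through proximity, and any neighbor under a trail stays undecided. Whenever the origin is doubtful, all four isolates go into solo retests beside a blank overlay. I want the inhibition to return, but I do not expect the same picture.

Support for this mechanism is slim, so I will change the pouring direction on repeats and watch whether trails change with it. Neither potency nor peptide identity can be read from their shape.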